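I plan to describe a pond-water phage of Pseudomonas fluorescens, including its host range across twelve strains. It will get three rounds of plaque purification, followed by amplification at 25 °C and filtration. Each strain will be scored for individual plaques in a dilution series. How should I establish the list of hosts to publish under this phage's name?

Most people would worry about clearing without replication, but scoring individual plaques takes care of that.

What remains is that you know how the sample will be cleaned, without knowing what it will contain. A test that any occupant can pass reports their combined abilities. Your plaques show that something multiplied, so every strain infected only by a companion would be added wrongly to your phage's list.

Three purifications can leave two unrelated phages together, perhaps through clumping or prophage release. Treat the range as the lysate's until you have checked. Sequence that lysate, assemble de novo, and examine all well-covered contigs and any mixed bases. Measure capsids and whole tails on many intact particles by electron microscopy. If there are two types, tape measure gene lengths, which scale roughly with tails, can suggest which genome is whose. Finally, test plaques from every susceptible strain by genome-specific PCR, alongside uninfected lawn, and list the hosts whose plaques match your phage.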